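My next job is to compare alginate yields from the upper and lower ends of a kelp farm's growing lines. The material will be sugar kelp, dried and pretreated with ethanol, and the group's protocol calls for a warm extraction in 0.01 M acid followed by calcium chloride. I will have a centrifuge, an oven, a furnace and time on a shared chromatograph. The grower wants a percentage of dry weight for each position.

A calcium pellet from this kind of extract measures only about 5% mannuronic acid or less, and its fucose is higher. Some alginate also misses the pellet and precipitates when ethanol goes into the supernatant.

Would weighing inflate the grower's percentages, then? I would bet on it. Why so little mannuronic acid? My leading explanation is that the dilute acid extracts little alginate while calcium brings fucoidan along. Can I work out the error from that one sugar? I cannot, as salt and trapped extract may contribute weight, and alginate may be hidden by hydrolysis losses or uncounted guluronic acid.

For each position I will set up three precipitations, combining equal volumes of extract and 2% w/v CaCl₂ and centrifuging after a night at 4 °C. Half of every pellet gets washed, and both halves get dry mass and ash measurements. After saving some supernatant for analysis, I will add four volumes of ethanol to the rest and dry and weigh what falls out, scaling for the portions removed.

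Next I need fucose and both uronic acids in the solids and supernatants. I will adapt the seaweed-powder hydrolysis, giving 0.3 g one hour at 30 °C in 3 mL of 72% w/w sulfuric acid, then one hour at 121 °C after dilution to 4%. A known alginate, hydrolysed directly alongside, estimates recovery. The neutralised samples go to anion-exchange chromatography with pulsed amperometric detection, where 150 mM sodium acetate in 60 mM NaOH elutes the uronic acids.

Nearly pure calcium alginate after washing, with little still dissolved, would let me use the balance. Failing that, I will begin by trying yield (%) = 100 × precipitate dry mass × uronic acid content × 0.907 ÷ dry kelp mass, added across both precipitates. Content is the mannuronic and guluronic mass fractions summed and corrected for recovery, and 0.907 turns free acids into polymer.

Meanwhile, I will give the grower weights only as "CaCl₂-precipitated solids", with no comparison to purified alginate yields.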